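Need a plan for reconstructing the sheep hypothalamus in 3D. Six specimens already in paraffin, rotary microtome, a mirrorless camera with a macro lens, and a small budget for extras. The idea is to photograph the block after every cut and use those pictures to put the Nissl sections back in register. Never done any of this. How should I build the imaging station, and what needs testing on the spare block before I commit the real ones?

I'd photograph the reflection off the face, since face-on pictures include tissue buried in the wax.

1. Mount the camera rigidly to the microtome's baseboard, 57° from the face's perpendicular (Brewster's angle), and park the handwheel identically for every photograph.
2. Put a broad LED at 57° on the opposite side, with the lens polarizer passing the reflection. Exclude room light.
3. Shoot RAW remotely on mains power, at ISO 100 and f/8 (smaller if the edges blur), with focus, exposure and white balance locked. Photograph a grid in the cutting plane to correct perspective.
4. On the spare, raise the lamp a few degrees, since exact alignment mostly shows knife lines. The best offset varies, so adjust until the fornix and ventricle are clear without deeper tissue showing. Failing that, shoot face-on with crossed polarizers. Check that twenty uncut repeats align.
5. Cut 100 sections at 10 µm, checking drift and logging losses against frame numbers.
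6. Stain every tenth and register it to its photograph in Fiji's BigWarp. Commit the real blocks once this reconstructs smoothly.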